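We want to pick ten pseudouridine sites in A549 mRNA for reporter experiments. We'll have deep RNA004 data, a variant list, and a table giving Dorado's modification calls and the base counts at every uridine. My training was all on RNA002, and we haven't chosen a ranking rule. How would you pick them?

Be careful with any clue you learned that was really an instrument's blunder, since improvements can remove the clue and leave its cause untouched.

Yours will be the U-to-C miscall. On RNA004 it can be nearly missing at fully modified sites, so favouring C-rich positions could cost you your strongest candidates. Labs disagree about how general this is, so check it with matched modified and unmodified oligonucleotides.

Neither require Cs nor count them as modified. Remove variants, and demand 20 reference-matching reads classified as modified or canonical. Take the fraction that Dorado calls modified, and subtract the false-positive rate for that 9-mer in unmodified in vitro transcribed RNA, processed the same way. Rank everything reaching 20%. Choose your ten from the top, preferring those independently mapped in A549, as only sites with such support merit high confidence.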